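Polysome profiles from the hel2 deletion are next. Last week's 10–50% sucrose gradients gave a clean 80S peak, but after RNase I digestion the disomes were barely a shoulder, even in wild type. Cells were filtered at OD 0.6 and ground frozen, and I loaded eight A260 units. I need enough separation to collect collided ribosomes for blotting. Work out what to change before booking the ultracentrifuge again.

I'd titrate the RNase I first, since overdigestion converts disomes to monosomes. Unstressed cells also have few collisions, so I'll include wild type treated with 0.1% MMS for 30 minutes as a positive control.

I'll digest equal aliquots with none, a tenth, a third and all of last week's dose, stop with SUPERase-In, and choose the lowest dose that collapses the large polysomes. Disomes returning with less enzyme means overdigestion, while a peak only after MMS means collisions were scarce.

For separation, I'll switch to 10–35% sucrose, about two hours at 40,000 rpm and 4°C in an SW41. Once digestion works, I'll load 15 A260 units with the enzyme scaled accordingly, collect 0.3 ml fractions and TCA precipitate, skipping the 80S side. If yield stays low, I'll pool gradients.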